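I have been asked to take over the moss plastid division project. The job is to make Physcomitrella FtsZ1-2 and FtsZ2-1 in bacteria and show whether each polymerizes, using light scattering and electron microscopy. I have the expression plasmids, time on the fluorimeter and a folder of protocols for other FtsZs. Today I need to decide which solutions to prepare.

Ordinarily I would borrow an FtsZ buffer near pH 7 or imitate the stroma, but these two proteins aggregate around neutrality. My next reflex, adding KCl, would precipitate them too. I could lose most of my material before ever adding nucleotide.

So I need alkaline conditions from the moment the cells break. I will lyse in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, with 0.5 mM GDP added as a stabilizer during tag cleavage. Sodium inhibits activity, which means titrating everything with KOH.

The bottle that matters most is the assay buffer: 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. I will give 7.5 µM protein 5 mM GTP at 25 °C and watch at 350 nm. A lag is normal, and I must not try to shorten it with acid or potassium.

Since this recipe has little evidence behind it, I will spin test aliquots and check that grids show filaments only with GTP.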